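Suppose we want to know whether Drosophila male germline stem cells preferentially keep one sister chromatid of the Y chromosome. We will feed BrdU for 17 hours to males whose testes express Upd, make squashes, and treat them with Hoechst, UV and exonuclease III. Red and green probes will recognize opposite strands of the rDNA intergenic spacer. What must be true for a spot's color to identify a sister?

Begin with replication. After one round in BrdU, each sister has one parental strand and one substituted strand, and the two parental strands are complementary. Hoechst and UV nick the substituted strands, and exonuclease III digests from the nicks. One sister then binds red probe and the other green.

A probe, however, binds any accessible complement. Color identifies a sister only if this BrdU-dependent route is what exposes the target. It follows that tissue without BrdU must be blank.

Testis squashes fixed in the customary 45% acetic acid/2.2% formaldehyde break that condition: they give signal without BrdU, a finding of laboratory practice rather than of side-by-side measurement. Strong acid might break DNA and admit the enzyme to either strand, or it might partly denature weakly crosslinked chromatin. Less acid and more formaldehyde would probably counter either route.

In practice, 13% acetic acid/4% formaldehyde gives scorable sister-specific signals. So fix these testes in that mixture for 4–5 minutes, and carry BrdU-free siblings through every step beside the slides used to score the Y.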